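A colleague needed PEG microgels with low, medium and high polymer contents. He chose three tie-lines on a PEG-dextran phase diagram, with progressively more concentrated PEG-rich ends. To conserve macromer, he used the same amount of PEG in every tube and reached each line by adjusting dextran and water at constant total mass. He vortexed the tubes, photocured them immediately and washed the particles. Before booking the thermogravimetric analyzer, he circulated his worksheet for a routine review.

Most people would start by reading droplet composition from the tie-line ends, just as he did. Those ends describe equilibrium, however, and vigorous mixing apparently blends the phases partway before curing traps them. Pellet content then follows overall PEG, so his three batches will probably be alike.

He should remake the series at 2.2, 3.5 and 5.3 wt% overall PEG, spaced widely because the response is less than proportional. Every mixture should be safely biphasic and mostly dextran-rich phase. The pause before curing must stay brief and uniform, since a long one raises polymer content.

After washing, swelling and packing the pellets identically, he should divide the mass lost around 350–425 °C by wet mass, fit a line with an intercept against overall PEG, and interpolate his targets. Any stiffness prediction should also include the phase volume ratio.

The evidence for this rule is narrow, which makes his existing tubes a useful check. Similar pellets would support it, whereas pellets that follow the endpoints would suggest a process closer to equilibrium.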